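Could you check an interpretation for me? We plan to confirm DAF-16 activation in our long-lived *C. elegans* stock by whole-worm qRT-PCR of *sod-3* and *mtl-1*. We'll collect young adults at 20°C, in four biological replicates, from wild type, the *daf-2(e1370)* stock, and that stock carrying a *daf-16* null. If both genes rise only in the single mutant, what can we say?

You're judging a transcription factor by a small slice of its output, so I'd first ask whether it could be active without producing that slice. Such tests fail in backgrounds where activity and the chosen response come apart. The sensory mutant *daf-10* is one: it relies on DAF-16 for much of its longevity, but young adults leave your two reporters flat and mainly lower DAF-16-repressed genes. There you would have to measure both classes and sort out their regulators genetically.

Your stock, though, is a *daf-2* mutant, the very background in which these reporters are established. Reduced insulin-like signalling induces both through DAF-16, so the pair suits your purpose. Go ahead with the three strains and two genes. If the rise appears and the null abolishes it, report DAF-16-dependent induction, confirming activation in your stock.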